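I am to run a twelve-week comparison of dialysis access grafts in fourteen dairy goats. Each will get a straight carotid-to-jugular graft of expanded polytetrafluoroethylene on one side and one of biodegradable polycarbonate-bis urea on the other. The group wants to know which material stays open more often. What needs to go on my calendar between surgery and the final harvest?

Each twelve-week reading comes from a goat that has lived that long with both jugulars grafted, and I can't count on that. In goats, both materials produce narrowing near the vein junction. Some animals develop it on both sides, with brain swelling, in roughly the first month and have to be euthanized. Labs don't all get the same outcome, so my first few goats will be my check.

Before surgery, I'll settle neurological humane endpoints with our veterinarian and take baseline Doppler scans of both jugulars. Every week I'll rescan for narrowing and flow. Every day someone must look for a swollen head, dullness, head pressing, unsteadiness, blindness and seizures. One such sign, or two narrowed veins, means an emergency call, however good the graft flow. Any goat that dies early gets its brain, veins and junctions examined, and its grafts stay in my tally, since survivors alone could look too good.

Healthy goats with good drainage well past week four would let me keep the pairing, still monitored. Otherwise, my first move is one graft per goat, with material and side randomized and the other jugular preserved. That is an unproven safeguard, so I'll keep the scans and daily rounds on the calendar either way.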